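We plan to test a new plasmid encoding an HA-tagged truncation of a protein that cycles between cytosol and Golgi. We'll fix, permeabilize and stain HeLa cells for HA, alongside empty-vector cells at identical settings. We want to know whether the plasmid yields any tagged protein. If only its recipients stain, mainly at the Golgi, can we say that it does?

Antibody cross-reactivity is the obvious concern, but blank empty-vector cells would answer it. There is also the fact that you'll see only what survives treatment, and chemical processing can suppress some signals while preserving others.

For proteins like yours, a small bound pool can look dominant, probably because the soluble pool washes out, and real targeting can also disappear. Results vary by lab, so anyone deciding whether a domain is needed for targeting should check the Golgi's share in live cells.

To mislead you, though, the distortion would have to affect your question, which is simply whether tagged protein exists. Losing or moving it cannot create an HA tag in a cell that made none. Even if most of it washes away, specific staining of the remainder proves expression. Run your usual stain and, given that result, record that the plasmid produces tagged protein.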